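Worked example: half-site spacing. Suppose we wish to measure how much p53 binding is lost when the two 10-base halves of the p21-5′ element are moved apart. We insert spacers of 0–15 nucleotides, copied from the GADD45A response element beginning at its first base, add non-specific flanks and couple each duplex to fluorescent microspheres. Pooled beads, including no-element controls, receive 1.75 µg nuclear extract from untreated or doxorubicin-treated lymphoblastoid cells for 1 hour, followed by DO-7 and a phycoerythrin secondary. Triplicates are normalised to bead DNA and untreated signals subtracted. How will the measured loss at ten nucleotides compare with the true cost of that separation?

The comparison assumes that the spacer adds distance without adding anything p53 recognises. Filler can alter DNA flexibility or neighbouring contacts, usually modestly, but this filler comes from a p53 response element, so its sequence needs writing out.

A p53 half-site follows the pattern RRRCWWGYYY. The GADD45A element is GAACATGTCT AAGCATGCTG, and its first ten bases are a perfect half-site. Placed between the p21-5′ halves, they give GAACATGTCC GAACATGTCT CAACATGTTG. The construct therefore contains three consecutive half-sites, and a tetramer can bind the middle one together with either neighbour, with no gap at all. The first pair matches the consensus at least as well as the original p21 element, so the effect should be large.

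Ten bases also make about one helical turn, returning the original halves to the same face of the DNA. This could permit some real binding across the gap, but it should be much weaker than binding to a contiguous site. The assay cannot separate the two, because DO-7 reports p53 anywhere on the duplex. No-element beads, DNA normalisation and subtraction of untreated signals will not help, since binding to the new site is both sequence-specific and induced by doxorubicin.

The measured loss at ten nucleotides will therefore greatly understate the true cost. Binding will probably approach or even exceed that of the unspaced element, giving a rebound easily mistaken for helical phasing. Nearby lengths, especially eight to fifteen, are also compromised. The series should be rebuilt with at least two unrelated fillers lacking CWWG cores, checking the junctions for new half-sites.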